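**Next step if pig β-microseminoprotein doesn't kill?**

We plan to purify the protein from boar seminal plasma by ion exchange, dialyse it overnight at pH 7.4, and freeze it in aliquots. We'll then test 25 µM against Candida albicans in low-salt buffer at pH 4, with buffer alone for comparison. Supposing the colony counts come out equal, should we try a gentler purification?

**Best answer**

Your scheme trusts a column and a dialysis bag to deliver the protein free of anything that affects it. Dialysis removes small molecules that are loose in solution, but those held tightly can stay behind. If one is an inhibitor, a pure and undamaged preparation does nothing.

Calcium is a known inhibitor of β-microseminoprotein. Purified protein can fail to kill even at pH 4 until EDTA is added, and neutral dialysis is no dependable cure. Stored synthetic fragments also regain killing with EDTA, probably because it takes away bound trace calcium. For your pig preparation this is a suspicion to test, but if it holds, you could repeat the whole purification and get another false negative.

Before judging the batch inactive, premix 25 µM protein with 25 µM EDTA. Incubate it with about 10,000 cells for four hours at 37°C, and compare it with 25 µM EDTA alone, because chelators can inhibit fungi. Include known active peptide with EDTA to show that the assay works. If killing appears, add 0.5 mM calcium chloride to one such mixture and 0.5 mM magnesium chloride to another. If calcium inhibition is responsible, only the calcium should abolish the rescue.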